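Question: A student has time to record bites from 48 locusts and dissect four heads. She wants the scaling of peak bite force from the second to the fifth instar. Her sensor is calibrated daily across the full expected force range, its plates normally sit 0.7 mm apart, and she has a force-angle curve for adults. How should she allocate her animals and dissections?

Model answer: Sensor accuracy for the weakest biters might seem the main constraint, but the calibration covers them. What governs the allocation is that a relationship known for one group might be extended to all. If it differs among groups, the fitted trend inherits the discrepancy, however many replicates there are. Thus a model that imposes discrete generations on a continuous culture can track a strongly favoured variant closely while confidently overstating how often it arises.

At one spacing, gape is tied to size, so she could not tell a shifting optimum from a different exponent. If young locusts peak at wider angles, as small leaf-cutter ants seem to, the adult curve would inflate their forces and make the scaling too shallow. For locusts this is only a suspicion.

She should spend her effort so that each size can reveal its own optimal angle. That means one dissection and twelve recorded animals per instar, all within about 25% of the dissected animal's mass, leaving some margin above a target of eight usable animals. Each dozen should be spread across several plate spacings and filmed to standardise direction and leverage. She should then fit four optima, share one only if they agree, and correct to peak force before estimating the exponent.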